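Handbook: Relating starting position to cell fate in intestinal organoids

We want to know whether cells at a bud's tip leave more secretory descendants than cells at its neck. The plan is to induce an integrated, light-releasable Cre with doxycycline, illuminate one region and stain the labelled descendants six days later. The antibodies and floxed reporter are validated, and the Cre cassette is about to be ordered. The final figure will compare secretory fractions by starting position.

1. Settle the cassette first, because assigning origins requires labels caused by light. Order full-length Cre with its N-terminus exposed, then one PhoCl, then two ERT2 domains. A single break releases both tethers. The symmetrical alternative, with PhoCl-ERT2 at each end, can redden under the laser and leave no labelled descendants.
2. Titrate doxycycline from around 50 nM for 24 hours, then remove it. Excess expression creates clones in the dark, which would be credited to the wrong position.
3. Expose the region promptly, before the fusion decays. Start at 405 nm and 0.5 mW/mm², with three 30-second pulses four hours apart.
4. On day six, compare reporter switching with untreated, light-only and doxycycline-only organoids. Experience with this design is narrow, so establish your own background.
5. If unlit organoids contain nearly as many clones, lower expression and repeat, because stray clones blur regional differences.
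6. Otherwise, divide labelled secretory cells by all labelled cells in each organoid and compare positions. Treat organoids as the units, since related cells are not independent.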